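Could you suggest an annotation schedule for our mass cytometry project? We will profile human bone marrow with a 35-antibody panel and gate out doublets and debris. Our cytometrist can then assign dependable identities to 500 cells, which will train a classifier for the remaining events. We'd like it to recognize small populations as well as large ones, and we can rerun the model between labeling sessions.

Use the cleaned, arcsinh-transformed data to train a random forest on 20 principal components, after centering and scaling. Its first 20 labeled cells should be the top marker expressers, chosen from each expected population in turn. Then have your cytometrist label the 10 highest-entropy cells per round, retraining each time. In mass cytometry, this consistently outperforms random sampling.

Retreating to the 75th percentile of uncertainty to dodge residual doublets looks prudent, but consistently underperforms random sampling. Leave doublets to your gates and independent confirmation, and spend the remaining labels on the most uncertain cells.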